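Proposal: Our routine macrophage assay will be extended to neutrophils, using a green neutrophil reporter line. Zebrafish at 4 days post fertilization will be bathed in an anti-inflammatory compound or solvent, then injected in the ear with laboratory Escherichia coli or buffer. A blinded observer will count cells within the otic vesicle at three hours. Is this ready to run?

Review: One assumption needs testing first, namely that the edge of the organ is also the edge of the response. Migrating cells can reach a target without penetrating it, and those go unrecorded.

Macrophages responding to Mycobacterium marinum illustrate the risk: they can be counted inside the vesicle at 3 days, but tend to remain around it at 4. The cause is unknown, so this is only a suspicion for neutrophils and your bacterium. If it holds, you would underestimate recruitment and could overlook an active compound.

Please film a few solvent-treated larvae between one and five hours after injection, with a generous field. If neutrophils enter freely, proceed. If they linger outside, add a surrounding band to the count, fixing its limit where infected and buffer-injected densities meet. Alternatively, move to 3 days and confirm entry there before relying on interior counts.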